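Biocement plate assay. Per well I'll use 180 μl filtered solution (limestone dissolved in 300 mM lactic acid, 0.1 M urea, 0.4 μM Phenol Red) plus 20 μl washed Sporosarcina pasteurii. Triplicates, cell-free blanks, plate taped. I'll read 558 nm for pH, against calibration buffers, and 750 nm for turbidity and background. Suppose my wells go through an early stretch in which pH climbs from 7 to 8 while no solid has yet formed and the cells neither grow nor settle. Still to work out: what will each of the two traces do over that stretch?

Phenol Red changes colour over this range, so could it leak into the 750 nm reading? Its basic form peaks near 558 nm and absorbs essentially nothing beyond about 650 nm, so it won't. With no solid and unchanged cells, scattering is constant too.

The 750 nm trace will stay flat at the cells' turbidity, and the background correction will hold. The 558 nm trace will rise steadily as the dye deprotonates. At 0.4 μM, with a path of about 0.6 cm, that rise is only roughly 0.006 absorbance units, so the calibration buffers will show how finely my reader resolves it.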